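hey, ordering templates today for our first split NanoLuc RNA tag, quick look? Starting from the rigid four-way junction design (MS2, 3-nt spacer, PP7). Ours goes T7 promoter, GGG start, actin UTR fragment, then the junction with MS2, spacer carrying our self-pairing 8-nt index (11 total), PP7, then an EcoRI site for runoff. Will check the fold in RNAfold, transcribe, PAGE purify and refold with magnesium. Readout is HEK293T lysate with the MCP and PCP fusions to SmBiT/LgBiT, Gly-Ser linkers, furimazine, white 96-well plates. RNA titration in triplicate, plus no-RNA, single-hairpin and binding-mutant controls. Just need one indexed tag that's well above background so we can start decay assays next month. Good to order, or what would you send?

Light from this tag depends on the RNA holding two coat proteins so that their luciferase fragments meet. SmBiT and LgBiT bind weakly, with a dissociation constant of roughly 200 µM, so the scaffold must produce a comparable local concentration. One partner confined within a 10 nm radius is at roughly 400 µM, falling to about 120 µM at 15 nm. Complementation is therefore unlikely to be saturated, and modest changes in geometry can matter.

The index lengthens the spacer from three nucleotides to eleven, exactly where that geometry is set. Self-pairing might seem to tuck it away, but eight nucleotides can form only about two base pairs around a normal loop, which is usually marginal. Unpaired, they add roughly 3 to 5 nm of flexible chain. Folded, they add a branch that could alter junction stacking, while a palindromic index could instead join two transcripts. Even a few extra stacked pairs would rotate a hairpin by about 33 degrees each. Gly-Ser linkers may absorb some displacement, but cannot be assumed to rescue proteins facing apart. RNAfold could show both hairpins intact without revealing their orientation, and the controls would expose a dim tag only after synthesis.

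Other concerns carry less weight. Excess RNA would separate the two fusions onto different molecules, but the titration should reveal that optimum. The GGG start suits T7 polymerase, and the few nucleotides left by EcoRI runoff lie outside the hairpins. PAGE purification and magnesium refolding address truncated and misfolded transcripts. Lysate nucleases could erode the signal, but binding and readout take only minutes.

The risk worth acting on is that the enlarged spacer leaves the only tag too close to background. Some signal loss seems more likely than not, although complete failure is far from certain. The template to send has one change: restore the original junction with its exact 3-nt spacer, and move the index outside it, upstream of the actin fragment. Everything else can proceed as planned.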